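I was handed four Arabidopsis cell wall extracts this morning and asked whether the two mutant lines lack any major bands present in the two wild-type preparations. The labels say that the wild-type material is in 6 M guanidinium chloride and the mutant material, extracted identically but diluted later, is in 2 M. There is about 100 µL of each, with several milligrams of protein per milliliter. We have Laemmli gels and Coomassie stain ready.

The solvent needs thought first. Guanidinium will precipitate the detergent in my sample buffer and interfere with stacking. If I simply load and walk away, salt effects could look like differences between genotypes. Cleanup is the obvious response, but I can probably skip it by matching the salt and clearing the wells partway through.

My target is 3 M in every tube. For a volume V at molarity C, stronger samples need V(C/3 − 1) of water, so 20 µL of wild-type extract gets 20 µL. Weaker samples need V(3 − C)/5 of 8 M stock, so 40 µL of mutant extract gets 8 µL. I must allow for those twofold and 1.2-fold dilutions when matching protein loads.

Next I will combine 16 µL of each adjusted sample with 4 µL of 5× Laemmli buffer, leaving 2.4 M guanidinium. I will boil the tubes and load without letting them stand.

I will start at 80 V and stay by the tank. Two things must happen before I touch it: a precipitate must appear in the wells, and the dye must pass into the stacking gel. Acting earlier could wash my samples away. Then I will turn off the supply, flush each well, and exchange the running buffer in the gel compartment. Presumably enough SDS-coated protein has entered by then, leaving the deposit behind. The remaining run and staining are routine.

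I want even lane widths and distinct bands from top to bottom. Warped lanes would send me back to my salt calculations and a smaller loading volume. Weak lanes would mean checking protein input and flushing a little later. If neither helps, I will precipitate with ethanol.

This procedure has had little validation, and I am looking for missing bands. I will therefore include a known mixture with and without guanidinium, spaced well apart, to see whether anything disappears or moves.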